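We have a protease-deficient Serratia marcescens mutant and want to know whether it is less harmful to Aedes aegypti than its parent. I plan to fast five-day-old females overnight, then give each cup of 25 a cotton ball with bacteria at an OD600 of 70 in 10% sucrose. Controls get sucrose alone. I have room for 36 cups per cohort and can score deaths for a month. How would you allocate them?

Cross your three treatments with two conditions, with and without a separate sterile water feeder. That gives six cups per group, four for survival and two for dissection.

With only the suspension to drink, mosquitoes face water restriction that sucrose controls escape. Relieving it may add a few days for the parent but approaching two weeks for an attenuated mutant, so your present design could conceal much of the difference. These sizes are tentative, and your paired conditions will check them.

Place the water beyond wicking distance, keep it there throughout and replace it daily. Renew sugar on a common schedule, with no clean sugar in exposed cups.

At 24 to 48 hours, plate six guts per group on selective agar, looking for at least four positives if exposed and none in controls. Recount later.

Calculate each treatment's median survival with water minus that without, and test the strain-by-water interaction, accounting for cup and cohort. A benefit at similar gut loads suggests water stress, whereas reduced loads could mean less exposure or clearance. Present each condition separately.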